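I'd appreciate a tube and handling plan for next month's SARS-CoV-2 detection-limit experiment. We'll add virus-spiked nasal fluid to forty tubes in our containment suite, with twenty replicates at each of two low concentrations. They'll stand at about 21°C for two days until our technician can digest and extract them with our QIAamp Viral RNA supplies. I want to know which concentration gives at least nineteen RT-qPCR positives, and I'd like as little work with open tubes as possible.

The usual approach adds proteinase K just before digestion, which means uncapping forty unheated samples. Prefill instead with 1 mL of water containing 0.4 mg/mL enzyme. Dilute proteinase K remains active for more than a fortnight at room temperature, and viral RNA in spiked nasal fluid lasts three days in proteinase K water, covering your wait. Treat the contents as infectious until inactivation is confirmed locally. On day two, heat the capped tubes within containment for 30 minutes at 37°C and another 30 at 75°C, then extract 140 μL, eluting in 40 μL.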